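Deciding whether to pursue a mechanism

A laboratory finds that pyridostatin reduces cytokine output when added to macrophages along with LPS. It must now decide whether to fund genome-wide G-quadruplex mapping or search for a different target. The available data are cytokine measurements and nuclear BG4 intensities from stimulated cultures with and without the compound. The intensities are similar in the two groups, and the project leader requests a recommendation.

The decision should wait until the compound has been tested in unstimulated cells. LPS supplied beforehand or concurrently can abolish the ligand's effect on BG4 staining, and cytokine suppression can persist under co-treatment regardless. Redirecting the project on these images risks discarding a valid target.

Expose resting macrophages to pyridostatin or vehicle for the time used in the cytokine assay. Use the same concentration, provided that viability holds with LPS present. For each of three independent experiments, calculate R = mean nuclear intensity with ligand / mean nuclear intensity with vehicle.

If R consistently exceeds one, G-quadruplexes remain a reasonable candidate, although their causal role is unproven. Any mapping should then include ligand-only and vehicle samples, because changing assays may not remove the interference. If R stays near one, check the stain and the compound before looking elsewhere.

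Support for the LPS effect is limited to a single cell line and ligand. Running both stimulated groups beside the resting pair tests whether it applies locally.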